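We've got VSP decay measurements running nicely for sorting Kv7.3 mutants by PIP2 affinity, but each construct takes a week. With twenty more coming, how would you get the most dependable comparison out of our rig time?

I'd screen all twenty with one short, fixed protocol plus a PIP5K arm, then spend full weeks only on the few that matter. Decay alone can reverse a ranking, because a mutant can lose current slowly yet need more PIP2, possibly through slower lipid exchange. How often this happens in Kv7.3 is unknown.

Run three or four constructs per day alongside your parent construct, blinded and in shuffled order. Aim for six to eight cells each across three transfections, since day-to-day variation can easily pass for a mutant effect. Keep the background identical, including A315T if you use it.

In cells without VSP, measure absolute current density at +40 mV with and without PIP5K, keeping channel DNA constant. Low basal current that rises to match the parent with PIP5K indicates a greater PIP2 requirement, whatever the decay says. List partial rescues separately. Kv7.3 is nearly saturated at rest, so this may miss mild changes.

Decay also reports VSP activity, so fix the DNA ratio and pick cells within a narrow band of VSP fluorescence. Hold temperature and time after break-in constant, include MgATP in the pipette, and reject cells with more than about 5 mV of residual series resistance error.

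In each VSP cell, record a brief activation curve, then step to +100 mV until decay plateaus and follow recovery at a voltage below VSP activation. Repeat once after full recovery, usually about a minute. Compare half-decay time, fractional inhibition and recovery with the same day's parent, treating transfection as the replicate. Weaker binders usually decay faster and further and recover more slowly, but report these kinetics separately from affinity. A known weak mutant in each batch will expose drift.

Sort the results into weaker, similar and stronger groups, because close rankings rarely hold. Call a mutant stronger only if slow decay comes with healthy basal current and little PIP5K gain. If several decay too quickly to separate, use graded depolarizations to titrate VSP activity. For the most interesting four or five, and any with large gating shifts or conflicting readouts, add inside-out diC8-PIP2 curves as an independent measure of apparent affinity.

Before starting, subsample your existing data to see how few cells reproduce your decay results. That tells you how much of each week you can safely drop.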